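When does a negative result become believable? Tobacco relatives given genes for the bioplastic PHB can show no polymer at five days, when fluorescent reporters are brightest. With a second gene delivery and a day-thirteen harvest, it becomes measurable, probably in part because it accumulates slowly.

Likewise, microbiologists type the cattle bacterium Campylobacter fetus by whether its hydrogen sulfide blackens a test strip. Slow producers leave the strip white at the standard three days and get the wrong label. In both cases, quicker examples set the waiting time.

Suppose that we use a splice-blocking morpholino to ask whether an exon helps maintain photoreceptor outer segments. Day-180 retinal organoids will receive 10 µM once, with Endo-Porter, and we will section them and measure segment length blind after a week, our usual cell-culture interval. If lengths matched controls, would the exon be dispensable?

We would be trusting an absence after a borrowed interval, when anything still on its way looks like nothing at all. Unchanged segments are our empty leaf or white strip, and we might dismiss an exon that matters. We also need two things to happen, since RNA must change before structure does.

So we couldn't say. Skipping in these organoids can accumulate over weeks, and on the sparse evidence available, segment shortening can take four. Dose weekly at 10 µM, confirm skipping, and measure at week four or later against age-matched controls. Don't hurry things with 25 µM or more, where toxicity rises.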